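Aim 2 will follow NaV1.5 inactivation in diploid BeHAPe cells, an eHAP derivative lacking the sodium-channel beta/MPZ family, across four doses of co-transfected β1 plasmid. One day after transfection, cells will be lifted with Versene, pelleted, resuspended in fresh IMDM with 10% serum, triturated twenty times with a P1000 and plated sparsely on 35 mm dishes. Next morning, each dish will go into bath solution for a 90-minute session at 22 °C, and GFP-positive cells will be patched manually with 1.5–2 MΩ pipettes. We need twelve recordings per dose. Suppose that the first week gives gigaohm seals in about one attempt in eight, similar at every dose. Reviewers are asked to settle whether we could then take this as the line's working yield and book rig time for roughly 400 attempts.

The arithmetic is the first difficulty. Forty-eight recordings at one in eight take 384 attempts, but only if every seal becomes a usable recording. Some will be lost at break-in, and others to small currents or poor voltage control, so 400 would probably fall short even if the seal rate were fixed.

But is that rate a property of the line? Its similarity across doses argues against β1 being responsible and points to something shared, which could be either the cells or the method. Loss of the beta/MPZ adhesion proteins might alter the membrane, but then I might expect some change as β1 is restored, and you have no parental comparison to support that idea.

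What would separate the cells from the method is a change of method, since repeating one preparation only measures its yield more precisely. Every dish receives Versene, fresh medium, twenty triturations and a long stay in bath. The trituration and the wait are plausible sources of harm, but I could not rank them from a pooled seal rate, and fresh medium would give me no cause for suspicion at all.

It took experiments with this line to find that fresh medium is in fact a problem. BeHAPe cells resuspended in it develop membrane blebs that obstruct sealing, as they do after shear, whereas conditioned medium and gentle handling keep them much smoother. That knowledge is narrow and promises no particular yield.

I would therefore not accept one in eight or book on it. Collect and filter medium from a culture kept a week past confluence. Resuspend and plate the lifted cells in it, separating them through a 10 µm mesh with minimal pipetting, and use each dish for only about 30 minutes in bath, which is roughly how long they stay in good shape. For the first few days, patch these alongside your current preparation, looking for blebs and counting completed recordings. Then divide the 48 you need by the new success rate to set the booking.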